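When does the highest score go to the wrong contestant? Microbiologists rank bacterial detergents by the halo around a colony on an oil-misted plate. But halos also measure how far a molecule travels. A strain with a modest halo can yield the most active extract, probably because its detergent dissolves poorly and stays put.

Enzymologists compare commercial pectins to learn whether an enzyme prefers heavily methylated chains. The products also differ in length, and shorter ones are often cut faster, so an apparent taste for methylation can probably arise from size alone. In both cases, a second trait contributes to the score.

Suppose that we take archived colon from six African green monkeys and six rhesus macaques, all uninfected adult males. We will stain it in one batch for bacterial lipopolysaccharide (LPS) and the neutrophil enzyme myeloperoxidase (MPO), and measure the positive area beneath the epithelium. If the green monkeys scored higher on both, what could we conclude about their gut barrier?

This would compare two kinds of animal on an indirect score, and whichever has more of any other contributor will seem leakier. Leakage is the property wanted, like detergent activity or methylation preference. Uptake, retention and resident cells are the extras, like mobility or chain length. Green monkey phagocytes may hold and tolerate LPS, although that is untested, and we could end up condemning a sound barrier.

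In fact, on the limited evidence available, healthy green monkeys have more colonic LPS and MPO than healthy rhesus, as much as some rhesus with chronic simian immunodeficiency virus infection. Yet their epithelium is intact and their distant lymph nodes contain almost no LPS. We could therefore conclude only that they stain more. Judge damage by change from each species' own baseline. Stain for the junction protein claudin-3 to measure the percentage of epithelial length that is broken, and look for LPS and E. coli in an armpit lymph node to see whether anything has escaped the gut.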